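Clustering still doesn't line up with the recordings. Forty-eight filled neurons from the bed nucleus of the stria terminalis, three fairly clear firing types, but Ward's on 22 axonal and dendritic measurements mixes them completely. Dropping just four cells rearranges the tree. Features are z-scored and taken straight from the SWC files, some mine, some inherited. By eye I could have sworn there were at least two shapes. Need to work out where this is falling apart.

My first suspect is that my SWC files and the inherited ones aren't comparable. Differences in units, shrinkage correction, node spacing or compartment labels all survive z-scoring, so Ward's could be sorting cells by who traced them. The quickest check is to color the tree and the first two principal components by source. If they separate, I'll confirm that everything is in microns, with axons coded 2 and dendrites 3, then apply a consistent shrinkage correction, resample to common spacing and recompute. Diameter and volume can go, since they depend heavily on the tracer. Retracing three inherited cells, if the images survive, would show what bias remains.

Next is truncation. Axonal measurements can mostly reflect how much axon was recovered, so I'll score each cell for cut ends and fading, color the same plot by that score, and rerun on well-filled dendrites alone.

Even with clean files, 22 features is a lot for 48 cells, and could explain the instability by itself. Length, branch count and tip count largely measure size three times, while noisy features get equal weight. I'll pick about five nonredundant ones without consulting firing type, log-transform the skewed ones before scaling, and inspect those four cells, because Ward's is sensitive to outliers. Then I'll bootstrap with clusterboot in R's fpc package, looking for mean Jaccard values above about 0.75.

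The two shapes deserve their own test. I'll print every cell at the same scale, hide source and firing type, and have a colleague and me sort them independently. If we agree, the features may be missing what we see, perhaps elongation or polarity, and I can measure that directly.

It's also quite possible that shape and firing type just don't correspond in the BNST. The fallback is to skip clustering and compare the three firing types by PERMANOVA, permuting within source. If that shows little, I'll report three firing types with overlapping morphology and stop tuning the tree.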